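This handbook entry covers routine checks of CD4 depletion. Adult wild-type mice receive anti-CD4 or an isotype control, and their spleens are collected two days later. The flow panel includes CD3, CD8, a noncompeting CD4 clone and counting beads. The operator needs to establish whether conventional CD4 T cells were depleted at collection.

Carrying an antibody's target need not mean lasting loss when a population expands afterwards. MAIT grafts in Rag2−/−γC−/− hosts, for example, largely retain their subsets weeks after brief anti-CD4 and anti-CD8 treatment. These spleens come from intact mice after two days, so the ordinary interpretation applies.

1. Count CD3+ CD4+ cells per spleen, because percentages also depend on other populations.
2. Calculate depletion as 1 − (treated count ÷ control count), since controls supply the baseline.
3. Report the reduction as depletion at collection, because substantial repopulation takes longer.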